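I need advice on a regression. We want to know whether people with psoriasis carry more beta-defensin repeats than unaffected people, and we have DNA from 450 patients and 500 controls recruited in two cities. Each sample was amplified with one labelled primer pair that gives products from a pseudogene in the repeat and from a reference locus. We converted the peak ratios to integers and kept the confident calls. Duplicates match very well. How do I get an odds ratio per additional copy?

Check the counts before fitting anything. Your assay counts only copies that amplify, and a primer-site variant, particularly likely in a pseudogene, can hide a whole copy. The resulting call is confident, repeatable and one too low. If such variants differ in frequency between your groups, they can create or mask an association.

1. Retype patients and controls together at several sites, preferably in functional genes. Use multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primer sites and different reference loci. Include the confident calls, since your filter cannot see this error.

2. Subtract the independent count from each original call. A subset at −1 with no counterpart at +1 suggests a hidden copy. Investigate it before averaging.

3. Amplify discordant samples with primers outside the original sites, then clone and sequence. With N true copies, expect about one target clone in N to carry the variant. Confirm that variant clones fail under assay conditions while normal clones amplify.

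4. Calculate q, missed copies divided by total copies, for each group and city. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N, so high counts suffer most. Measure q yourself, because it depends on primers and population.

5. Compare your controls with multi-marker distributions from similar populations. Check whether rejected calls concentrate at high counts or in one group.

6. Fit a logistic regression of disease on the confirmed count, with city and your planned covariates. Exponentiate the copy-number coefficient to obtain the odds ratio.

If retyping is impossible, report a provisional odds ratio per copy detected by this assay. Keep the observed integers, and explain that three detected does not exclude four.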